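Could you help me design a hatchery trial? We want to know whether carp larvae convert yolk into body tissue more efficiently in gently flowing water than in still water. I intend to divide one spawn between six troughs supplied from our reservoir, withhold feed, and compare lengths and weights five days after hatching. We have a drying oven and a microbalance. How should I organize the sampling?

Organize it around the period when you can see that yolk is the only thing in the larvae's guts. Withholding feed may not ensure fasting. In the frog Leptodactylus fragilis, unfed larvae moved from the nest at about 12 days have brown-filled guts after two days in apparently clean water. They probably swallow something, though it may not add growth. For carp, treat this as a risk to check. Any feeding could make conversion look better than it is, and final size would not reveal it.

1. Take a baseline sample when you divide the spawn. Separate yolk from body, dry both to constant mass and weigh them, pooling larvae if necessary. Dry mass removes differences due to water uptake.

2. Sample both treatments at matched ages, twice daily for the first two days and daily thereafter. While mouths and guts remain nonfunctional, you can count the larvae as non-feeding.

3. Photograph each sample from below before drying it. Record yolk and other gut contents separately, and note whether any size gap comes before those contents.

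4. If material appears, smear gut contents from both treatments and use a compound microscope. Algae, fibers or grit show ingestion, though not a growth benefit.

5. If the material is shapeless, repeat with rinsed larvae kept singly in sterile-filtered water. Its disappearance points to an outside source. Persistence could mean their own waste or microbes they carried in.

6. If the source is outside, try rinsing and filtering first to keep larvae fasting, then inspect the guts again to see whether it worked.

7. Calculate efficiency as the gain in yolk-free dry body mass divided by the dry yolk mass lost. End the interval at the last sample in which neither treatment has other gut contents.

If unexplained contents appear too early to leave a usable interval, report the size difference and name yolk use and incidental feeding as possible contributors.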